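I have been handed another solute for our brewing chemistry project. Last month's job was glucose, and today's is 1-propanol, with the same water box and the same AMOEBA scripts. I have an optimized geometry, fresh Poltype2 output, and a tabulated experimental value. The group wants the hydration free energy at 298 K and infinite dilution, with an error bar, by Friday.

A number rushed out with last month's settings would probably be too negative, because it would carry over an exception made for glucose. There I kept the hydroxyl oxygen quadrupoles at full strength. The customary reduction weakens hydrogen bonding at all five of glucose's hydroxyls, leaving its hydration free energy roughly 4–6 kcal/mol short of the usual, uncertain reference. The shortfall grows in its 1→4-linked oligomers.

But propanol is a small alcohol with one hydroxyl. That is the class of molecule the correction was tuned on, so there is no problem of transfer. I will follow the ordinary procedure.

1. I will compare the final Poltype2 parameters with the unscaled gas-phase multipoles, since the workflow may have applied the correction already.
2. If the hydroxyl oxygen quadrupole is already at 0.7 or 0.6 of its original value, I will leave it. Otherwise, I will multiply every component by 0.7. Checking first keeps me from scaling twice.
3. I will calculate the free energy of switching off the solute's electrostatics in water, followed by its van der Waals interactions with water. I will also switch off its electrostatics in vacuum.
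4. I will combine those terms as ΔG(hydration) = ΔG(electrostatic, vacuum) − ΔG(electrostatic, water) − ΔG(van der Waals, water).
5. I will run three independent replicates and take the error bar from their spread, because bootstrapping one run tends to understate it.
6. I will compare the mean with the tabulated value, making sure the standard states agree. Propanol has no anomers to weight.

Friday's report will list the scaling factor beside the result, so whoever inherits these files can see that this solute received the standard alcohol treatment.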